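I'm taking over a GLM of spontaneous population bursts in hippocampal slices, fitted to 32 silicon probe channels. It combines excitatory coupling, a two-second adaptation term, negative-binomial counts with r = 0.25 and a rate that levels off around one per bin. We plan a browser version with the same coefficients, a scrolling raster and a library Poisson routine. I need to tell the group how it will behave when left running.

My first thought is that gentler noise should mean fewer events. But this is a circuit that can latch itself on, and noise can govern leaving such a state as well as entering it. With output capped, only the downward swings have much leverage, so smoothing them away could leave the latch stuck.

The variance ratio here is 1 + λ/0.25 for mean λ: nearly one at rest, and five at the cap. What the browser loses is mostly within bursts, including the gaps in spiking that could release them. Viewers might come away believing that slices sustain firing longer than they do.

I'll tell the group to suspect frequent, lengthened bursts. That is how cortical culture models respond to this swap, probably because overdispersion mainly extinguishes their bursts. The scarcity I first imagined belongs to models refitted under Poisson. Slices could differ, especially if adaptation is enough to end each event, so I'll compare free-running durations and intervals under both samplers. For the released version, I'll keep the fitted distribution by giving the library routine gλ, with g drawn separately for every channel and bin from Gamma(shape 0.25, scale 4).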